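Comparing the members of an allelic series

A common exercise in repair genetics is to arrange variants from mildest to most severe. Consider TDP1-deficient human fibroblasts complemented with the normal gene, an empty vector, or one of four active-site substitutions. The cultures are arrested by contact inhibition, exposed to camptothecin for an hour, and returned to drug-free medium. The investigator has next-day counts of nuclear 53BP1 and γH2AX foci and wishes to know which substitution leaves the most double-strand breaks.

This question requires measuring the DNA itself. The two markers are mechanistically linked and can vanish together from unrepaired breaks in particular genotypes, making a severe allele appear mild.

Subject every line to neutral comet electrophoresis, particularly those whose nuclei have cleared. Sample at washout and 24 hours, subtract vehicle from treated mean tail moment, and order the alleles by the 24-hour excess over at least three independent experiments. Inverted rankings are sparsely documented, so test for them by staining sister cultures at the same dose. A negative comet cannot exclude low-level breakage.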